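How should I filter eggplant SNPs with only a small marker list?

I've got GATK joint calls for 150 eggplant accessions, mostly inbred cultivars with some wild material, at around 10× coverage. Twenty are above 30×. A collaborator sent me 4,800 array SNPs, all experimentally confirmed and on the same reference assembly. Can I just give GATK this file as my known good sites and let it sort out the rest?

Clean the file first. The tool you want is variant quality score recalibration (VQSR), and it judges those sites by your reads, however convincing the array was. Confirmed markers with bad mapping or strand bias teach it to like junk. Worse, the 99.9% tranche lets it lose only about five of your 4,800, so the threshold drops until nearly every ugly marker passes, along with lookalikes across the genome.

Select the markers from your raw VCF and remove any matching `QD < 2.0 || FS > 60.0 || MQ < 40.0 || SOR > 3.0`. Check your histograms and the number left. Pass those to VariantRecalibrator with `training=true,truth=true,prior=13.0`, keeping the full raw VCF as input. Try DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, then apply at 99.9.

This hasn't been widely validated, so also run plain hard filtering and VQSR with the original list. Ignore SNPs all three keep, and compare the rest with stringently filtered calls from your twenty deep samples. Muddier PCA clusters or quicker linkage disequilibrium decay point to false positives, in which case try a stricter tranche.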